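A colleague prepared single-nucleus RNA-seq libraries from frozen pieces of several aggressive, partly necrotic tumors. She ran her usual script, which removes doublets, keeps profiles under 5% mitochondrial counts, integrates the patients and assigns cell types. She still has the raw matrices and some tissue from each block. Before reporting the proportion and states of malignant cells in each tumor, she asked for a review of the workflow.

Tissue that was dying inside the patient can yield nuclear profiles rich in mitochondrial transcripts even when its RNA is good. The 5% rule assumes that, because nuclei lack mitochondria, such profiles are preparation failures. Here it could discard most of a sample, including much of the malignant population she wants to count. She should return to the raw matrices and proceed as follows.

1. Check each block's RNA integrity, preferably requiring a RIN of at least 7, and save adjacent sections.
2. Correct ambient RNA and remove doublets. Start with floors of 500 UMIs and 300 genes, adjusted to each library.
3. Calculate 100 × mitochondrial UMIs / total UMIs and exclude only profiles above about 50%. This is the essential change. Tabulate each sample's losses at 5%, 10% and 20% too.
4. Run SCTransform with mitochondrial percentage regressed out, then cluster.
5. Label any remaining high-mitochondrial cluster separately. Subcluster it and examine lineage markers, proliferation markers and inferred copy number. Apparently missing malignant cells may be here.
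6. Establish where the death happened. Good RNA and adequate counts argue against degradation. Cleaved caspase-3 staining or a sharply bounded mitochondria-rich area in spatial transcriptomics is stronger evidence, since neither involves isolating nuclei.
7. Retain supported populations, drop low-complexity clusters with no lineage, and report the main results with and without the high-mitochondrial nuclei.

The 50% ceiling has little validation and has not been optimized, so those checks matter. If the signal follows poor preparation, her strict cutoff remains reasonable.

She should also view the data before integration, which can erase true patient differences. To test those differences, she can run a two-patient pool beside a library from one of them and assign nuclei by genotype. Grouping by patient rather than library supports skipping integration, although separate runs need their own check.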